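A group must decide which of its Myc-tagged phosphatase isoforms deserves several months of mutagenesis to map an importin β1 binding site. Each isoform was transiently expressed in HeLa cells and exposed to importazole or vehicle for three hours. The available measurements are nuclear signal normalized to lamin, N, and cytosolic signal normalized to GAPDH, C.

Signal equals abundance times compartment share. Let importazole multiply abundance by a, nuclear share by n, and cytosolic share by c. Then N_drug/N_vehicle = an and C_drug/C_vehicle = ac.

Because a can fall below one, ranking by nuclear loss could select an isoform that merely became scarcer. Dividing cancels a, leaving R = n/c.

Pursue isoforms with above-background nuclear signal and R reproducibly below one, provided a non-nuclear Myc control shows no comparable nuclear loss. Since a varies between proteins and laboratories, measure it in whole lysates, including the control's.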